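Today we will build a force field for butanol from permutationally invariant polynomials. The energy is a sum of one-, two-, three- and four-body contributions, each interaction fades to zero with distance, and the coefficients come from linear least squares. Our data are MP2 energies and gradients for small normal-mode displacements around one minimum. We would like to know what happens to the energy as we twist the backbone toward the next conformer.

Begin by pinning each one-body term to the energy of that atom alone in space. Calculate it in the ground spin state, with the same MP2 settings. Subtract the sum over all atoms from every molecular energy, then regress on those differences and the gradients. Resist centering them, and allow no adjustable constant.

Why should this matter, when you have always heard that the zero of energy is arbitrary? Our model already has a zero, because its interactions die away with distance. Subtract the dataset's average, and you assert that butanol is no more stable than a cloud of atoms. Use the atomic values, and the polynomials must dig a well several eV deep per atom. That takes different coefficients, which give different curves beyond the data. Although twisting breaks nothing, the centered curve can plunge where it should climb, even while scoring slightly better on your test set.

The well is a plausible explanation resting on little direct evidence. So calculate the twist with MP2 too, and compare both shape and height.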